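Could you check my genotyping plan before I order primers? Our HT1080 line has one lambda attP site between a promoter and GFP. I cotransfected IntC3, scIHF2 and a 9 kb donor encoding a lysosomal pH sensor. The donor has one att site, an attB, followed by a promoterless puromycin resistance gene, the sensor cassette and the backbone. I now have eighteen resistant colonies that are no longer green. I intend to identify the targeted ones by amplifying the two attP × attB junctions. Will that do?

Yes, that is the right screen. It would fall short if your donor also carried attL, because IntC3 with scIHF2 can then favor joining genomic attP to attL, inserting the whole plasmid in an order that an attB screen misses. Your donor's only site is attB, so that competing route is unavailable.

Open the plasmid at attB and draw the usual product:

pad promoter – attR – puromycin resistance – sensor – backbone – attL – GFP.

The attL in this map is simply a product of the insertion. The resistance gene sits directly behind the pad promoter, so your selection suits the design.

For the upstream junction, pair a forward pad promoter primer with a reverse primer in the resistance gene. For the downstream junction, pair a primer reading out of the backbone's far end with a reverse GFP primer. Include parental DNA as a negative control. Subclone the positives, sequence both junctions, and confirm the internal order by PCR. Finish with a Southern blot using a fragment that extends into the genomic flank to check copy number.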